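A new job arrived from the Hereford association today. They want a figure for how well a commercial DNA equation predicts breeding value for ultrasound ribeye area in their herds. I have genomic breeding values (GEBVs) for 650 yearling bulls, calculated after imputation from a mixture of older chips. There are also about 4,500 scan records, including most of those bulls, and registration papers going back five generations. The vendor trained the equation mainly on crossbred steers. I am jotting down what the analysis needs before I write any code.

A GEBV is fully heritable in theory, yet with imputed genotypes and a paper pedigree its estimated heritability can be as low as about 0.4. Mistaken alleles and mistaken sires both produce variation that the pedigree relationship matrix, A, cannot account for. So I must give the score a real residual, however natural it feels to fix it at zero.

Otherwise, independent noise would swell its genetic variance, costing me nearly a third of the accuracy if heritability is around a half. Leaving out a positive residual covariance would pull the other way. I only have theory for those effects, so I will run the constrained version as a sensitivity check.

I will start by asking the vendor whether any association animals were in training, and removing their records. Ungenotyped relatives and all five generations stay in.

Then I will fit GEBV = mean + animal + residual. With this many bulls, heritability could have a standard error near 0.1. If it is clearly under one, I will chase up parentage, sample identity and imputation from each chip.

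Next comes bivariate REML, adding ribeye area = contemporary group + age + animal + residual, with genetic covariance G ⊗ A and G unstructured. Both residual variances are free, and so is their covariance, because most scored bulls were scanned. I will start at the univariate variances with small covariances, lift the starting GEBV residual to 5% of its variance if necessary, and demand only positive definiteness. If that residual settles at zero anyway, I can pin it near zero and drop the residual covariance.

The figure they want is cov(a,g)/√[var(a) × var(g)], using the additive effects for ribeye area (a) and GEBV (g). I will send it with GEBV heritability and standard errors, warning that the accuracy's standard error could easily be 0.2. If a crossbred equation does not suit Herefords, freeing the residuals will not cure that.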